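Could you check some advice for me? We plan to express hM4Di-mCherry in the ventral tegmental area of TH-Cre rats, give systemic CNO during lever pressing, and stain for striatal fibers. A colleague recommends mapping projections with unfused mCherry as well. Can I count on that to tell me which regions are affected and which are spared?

Use it to identify potentially affected regions. Calling one spared takes release measurements in intact rats with and without CNO, which can act at cell bodies. In TH-Cre mice, unfused mCherry can label striatum beyond the fusion's territory, though that isn't established in rats.

Use several rats per construct, matching serotype, promoter, titer, injection, expression time, staining and imaging. Count labeled tegmental and nigral cells. If the populations differ, co-express a distinguishable cell filler with the receptor first. If they match, keep the fusion map when the axons agree, and include the extra territory when mCherry spreads further.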